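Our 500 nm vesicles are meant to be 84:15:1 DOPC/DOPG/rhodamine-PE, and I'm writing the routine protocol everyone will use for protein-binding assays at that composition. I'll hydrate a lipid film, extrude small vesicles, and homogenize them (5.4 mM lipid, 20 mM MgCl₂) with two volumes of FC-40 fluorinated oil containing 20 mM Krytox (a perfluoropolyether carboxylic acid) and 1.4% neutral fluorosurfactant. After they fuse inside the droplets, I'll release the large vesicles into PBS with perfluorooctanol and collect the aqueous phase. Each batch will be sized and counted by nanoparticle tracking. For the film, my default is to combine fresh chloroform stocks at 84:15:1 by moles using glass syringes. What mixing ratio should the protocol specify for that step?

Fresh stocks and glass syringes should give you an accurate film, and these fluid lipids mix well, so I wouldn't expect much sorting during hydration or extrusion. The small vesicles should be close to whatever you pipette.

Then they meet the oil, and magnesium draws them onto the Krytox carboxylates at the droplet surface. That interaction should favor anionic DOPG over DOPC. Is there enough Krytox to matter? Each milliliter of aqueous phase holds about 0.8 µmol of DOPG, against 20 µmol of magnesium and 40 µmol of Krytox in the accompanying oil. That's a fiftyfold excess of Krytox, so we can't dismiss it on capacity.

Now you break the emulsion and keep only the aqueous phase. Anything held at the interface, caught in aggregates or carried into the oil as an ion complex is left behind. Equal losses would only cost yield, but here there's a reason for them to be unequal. Which lipid comes out ahead is another matter. Stronger binding could strand DOPG at the interface, or help recruit it into the membrane you eventually collect, so the chemistry doesn't give us the direction. It took measurement to find that the product tends to be richer in DOPG, with DOPC and rhodamine-PE carried through only about a third as well. The dye is anionic too, so charge alone wouldn't have predicted that.

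At those recoveries, your 15 parts of DOPG would sit beside roughly 28 parts of everything else, making about 35%. Tracking would report perfectly good sizes and counts while everyone measured binding to a membrane with more than twice the intended DOPG.

Dividing each target fraction by its relative recovery and renormalizing gives about 93.4:5.5:1.1 DOPC/DOPG/rhodamine-PE. That's only a first estimate, since the evidence is slim and recovery may change with the mixture.

So make a pilot at that ratio and quantify all three lipids in the film and released vesicles by LC-MS with internal standards. Adjust from those recoveries, and have the protocol specify the film ratio that actually delivers 84:15:1.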